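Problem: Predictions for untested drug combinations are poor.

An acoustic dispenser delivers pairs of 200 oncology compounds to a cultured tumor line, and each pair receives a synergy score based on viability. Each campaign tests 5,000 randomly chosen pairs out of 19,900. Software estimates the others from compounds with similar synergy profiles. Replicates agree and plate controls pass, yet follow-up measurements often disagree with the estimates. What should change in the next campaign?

Likely cause: Recognizing similar compounds requires common test partners. Random sampling leaves about Nf², for N compounds at coverage f, or just 13 here.

Remedy: When half or more of the pairs will go untested, consider combining a random reference panel with every compound. A 25-compound panel, including its internal pairs, costs 4,675 tests and roughly doubles the overlap. Spend the remaining 325 on random non-panel pairs, withheld from all modeling. Evidence for this design is mixed, so check predictions against those scores before relying on them.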